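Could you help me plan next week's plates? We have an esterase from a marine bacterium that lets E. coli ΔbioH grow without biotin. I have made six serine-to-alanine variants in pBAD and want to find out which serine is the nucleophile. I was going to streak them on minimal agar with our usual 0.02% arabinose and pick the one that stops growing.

Let plates without arabinose decide. Your usual dose raises expression roughly fiftyfold, and cells need so little biotin that even the nucleophile mutant might then supply enough. All six could grow.

Make M9 agar with 0.2% glycerol, 0.05% vitamin-free Casamino acids and your antibiotic. Pour one set with 0.1 U/mL avidin, another with avidin and 0.02% arabinose, and a viability set with biotin alone. Streak the variants, wild type and empty vector on each.

If the wild type grows well uninduced and the vector does not, score there. Otherwise, for a wild type that needs inducer, use the least arabinose that works. A variant that fails at this level is a candidate even if full induction rescues it, since that pattern is consistent with losing the nucleophile. Failure at both levels also qualifies. Should all six grow uninduced, reduce expression with glucose and recheck the wild type.

Finally, purify the candidates, check their stability, and compare their activity with the wild type from 3 to 100 nM enzyme.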